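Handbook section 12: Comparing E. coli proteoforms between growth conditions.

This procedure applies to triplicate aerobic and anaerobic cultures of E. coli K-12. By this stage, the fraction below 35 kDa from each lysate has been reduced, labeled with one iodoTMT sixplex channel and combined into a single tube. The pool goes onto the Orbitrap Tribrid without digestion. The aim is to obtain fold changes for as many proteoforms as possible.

1. Identify each precursor with CID at 25% normalized energy, because gentle fragmentation preserves useful sequence ions.
2. Add a separate 80% HCD scan, because intact proteins need harsh activation to release reporters. Stepped HCD at 30/40/50% fully quantifies only about a quarter of cysteine-containing identifications, even when its ratios look sound.
3. Accept fewer identifications, because the number quantified roughly doubles.
4. Budget for about 60% of cysteine-containing identifications showing six channels. Confirm that share in a pilot, because it may vary between instruments.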